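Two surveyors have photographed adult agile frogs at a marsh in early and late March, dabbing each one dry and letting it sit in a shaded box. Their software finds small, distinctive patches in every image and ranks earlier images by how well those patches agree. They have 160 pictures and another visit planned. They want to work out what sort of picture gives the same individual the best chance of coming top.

Each image arises from pigment, surface lighting and posture, but only pigment identifies the frog. The other two must therefore be suppressed or fixed. Drying and shading leave shadows from skin relief. Water, optically closer to skin than air is, largely removes these along with gloss. Hence, photograph the frog briefly submerged in clean, shallow water. Posture remains, so have a partner gently draw its ankles backwards into one repeatable, slightly bent pose that exposes the leg markings. Agreement should now mainly reflect pigment. Testing is limited, so check how verified recaptures rank.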